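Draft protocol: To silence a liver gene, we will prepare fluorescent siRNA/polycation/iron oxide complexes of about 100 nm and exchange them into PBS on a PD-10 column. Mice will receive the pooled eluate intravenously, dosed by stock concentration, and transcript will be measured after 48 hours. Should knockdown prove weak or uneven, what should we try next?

Comments: The draft assumes that buffer exchange returns what was loaded. Yet cleanup can both dilute a charge-bound assembly and clump it. This column can generate micron-sized aggregates in PBS, probably through resin contact and feeble repulsion. Mice would receive less than intended, some of it might stop in the lungs, and a good siRNA could be rejected. Before changing sequences, do the following.

1. Pass the pool through a sterile 0.22 µm PVDF filter, expecting about 80% recovery.
2. Confirm a single size population with a polydispersity index below about 0.3.
3. Run an agarose gel, on which free siRNA should appear only with heparin.
4. Measure the filtrate's fluorescence against standards of the same particles, calculate the dose volume from that, and check that it is permitted.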